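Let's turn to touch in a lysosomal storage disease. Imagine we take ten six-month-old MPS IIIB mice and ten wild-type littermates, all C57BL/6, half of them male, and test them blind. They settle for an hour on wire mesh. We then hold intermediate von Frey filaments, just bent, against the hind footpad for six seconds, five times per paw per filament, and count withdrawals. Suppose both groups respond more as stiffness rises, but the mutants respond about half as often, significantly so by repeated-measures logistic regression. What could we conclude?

Let's put the stimulus and the response side by side. Intermediate filaments deliver very roughly 0.4 to 2 grams of force, while a mouse weighs about 25 to 30 grams. The filament therefore buckles well before it could passively lift a loaded paw, and modest weight differences between genotypes won't change the force delivered. Both curves rise with stiffness, so we are working in a useful range, with neither group stuck at the floor or ceiling.

Our main concern is that a mouse might feel the filament but fail to move. A withdrawal takes roughly a tenth of a second to a second, and we allow six seconds. Even a two- or threefold slowing would fit comfortably inside that window. To lose half the responses through motor failure, we would need substantial difficulty lifting a paw, which should be evident in ordinary walking. MPS IIIB mice generally walk well at six months, with marked motor decline coming later. Their increasing response to stiffer filaments also shows that the movement is available, although it doesn't prove that motor function is normal. A brisk response to a strong pinprick would be a simple confirmation.

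We might also wonder about arousal, since these mice can differ in activity and fearfulness. An hour of settling should outlast most exploration, and provided we stimulate awake, stationary animals, a leftover difference is unlikely to halve responses across the filaments.

We can conclude that six-month-old MPS IIIB mice have reduced behavioural sensitivity to punctate mechanical stimulation of the hind paw, most plausibly reflecting impaired sensory function. Half as many withdrawals does not mean a doubled threshold, which we would have to estimate from the force-response curves. Nor does the test locate the defect among skin, sensory neurons and spinal circuits. Sensory nerve conduction and histology of the footpad and dorsal root ganglia would address that.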